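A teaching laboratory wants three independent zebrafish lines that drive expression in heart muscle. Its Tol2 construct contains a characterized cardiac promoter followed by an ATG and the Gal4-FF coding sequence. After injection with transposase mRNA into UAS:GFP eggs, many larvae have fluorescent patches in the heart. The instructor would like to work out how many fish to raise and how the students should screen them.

A line is recovered when an insertion enters the germline, passes to an examined embryo, and produces visible fluorescence. The yield per founder is therefore p = t × d, where t is the chance of sampling a transmitted insertion and d is the chance of detecting it.

Consider d first. When Gal4 lacks a start codon, it is made only as a fusion at a trapped gene's expression level. Attenuated Gal4-FF can then give almost no detectable lines, probably because its activity falls below threshold. That design calls for Gal4-VP16 and an embryo comparison before using anything weaker.

Here the construct supplies both a promoter and an ATG. It makes unfused Gal4-FF, which works well, as the fluorescent hearts also suggest. Yield should depend mainly on transmission, so the usual calculation applies and the construct can stay as it is.

With N independent founders, the expected number of transmitting fish is Np, and the chance of none is (1 − p)^N. Germlines are mosaic, so if a fraction f of a founder's offspring can show the signal, examining n embryos misses it with probability (1 − f)^n. These relations give the procedure.

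1. Choose a provisional p from your facility's experience. Assuming 0.2 for illustration, three lines require fifteen founders on average.
2. Raise enough healthy larvae with fluorescent hearts to screen about twice that number. Thirty founders would give about a 95% chance of at least three lines under this assumption.
3. Cross each adult to a homozygous UAS:GFP fish and examine about 100 embryos. At f = 0.03, the chance of missing a carrier is about 5%.
4. Update p after the first crosses and adjust the number screened.
5. Keep offspring from three separate founders, and outcross them to confirm single insertions and stable heart expression.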